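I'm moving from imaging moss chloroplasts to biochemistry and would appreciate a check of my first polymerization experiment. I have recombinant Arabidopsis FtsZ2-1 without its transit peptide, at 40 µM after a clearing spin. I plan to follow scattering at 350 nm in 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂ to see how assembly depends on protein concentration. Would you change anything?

Keep your plan. Neutral buffer causes aggregation with recombinant FtsZ1-2 and FtsZ2-1 from Physcomitrella, which is why those are assayed in glycine at pH 10 with modest salt. Your protein shares an isoform name but comes from Arabidopsis, whose FtsZs work in conventional buffers.

Prepare a series from about 1 to 10 µM in your HEPES mixture at 25 °C. Record each baseline, add 1 mM GTP, and follow the signal until it levels off. Include a GDP control, plot the rise against concentration, and confirm filaments in one sample by negative staining.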